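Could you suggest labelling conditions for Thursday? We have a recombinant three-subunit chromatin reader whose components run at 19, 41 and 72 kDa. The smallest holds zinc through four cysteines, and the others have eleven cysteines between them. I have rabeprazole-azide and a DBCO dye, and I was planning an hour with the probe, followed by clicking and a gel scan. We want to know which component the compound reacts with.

Add N-ethylmaleimide (NEM) at the same moment as the probe, and cut the hour to 10 minutes. The adduct is an exchangeable disulfide. In your planned incubation, exposed partner cysteines, or ligands released as the modified site loses zinc, could remove it or carry it to another subunit. NEM traps those thiols as they become available, which a final quench does too late. Coordinated cysteines are largely shielded from NEM but remain reactive towards the probe.

1. Prepare the complex in reductant-free, chelator-free 50 mM Tris, 150 mM NaCl, pH 7.5.
2. Give four aliquots 2 µM final azide probe together with 0, 1, 10 or 50 mM fresh NEM. This series matters because the benefit is not established across proteins.
3. After 10 minutes at room temperature, go straight to the copper-free click and a non-reducing gel.
4. Assign the subunit at the lowest NEM level giving a crisp, selective band.

Include the non-activatable thioether probe as your negative control, since genuine zinc-site labelling should survive NEM.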